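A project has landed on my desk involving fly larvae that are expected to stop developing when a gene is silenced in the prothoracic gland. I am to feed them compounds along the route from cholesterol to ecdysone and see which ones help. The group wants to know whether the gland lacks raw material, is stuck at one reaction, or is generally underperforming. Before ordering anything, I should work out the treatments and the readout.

The readout comes first. If the whole pathway is weak, cholesterol or 7-dehydrocholesterol will bring most larvae to a small second instar, likely because surviving activity makes enough hormone for one molt. Some will arrive there without help. Calling that rescue could send us after supply by mistake, so I will measure each precursor against ecdysone at the third instar.

Each paste needs 30 mg dry yeast, 57 µl water and 3 µl ethanol. The ethanol will be plain or carry cholesterol (45 µg), 7-dehydrocholesterol (200 µg) or ecdysone (100 µg). If I can get them, I will add groups on 5β-ketodiol (450 µg) and 5β-ketotriol (280 µg).

I will set up replicate humidified apple juice agar plates at 25°C, each with 30 knockdown or control larvae. An npc1a knockdown will test my cholesterol paste, since 40 µg/ml in cornmeal rescues it. On day 5 I will note stage and size, then keep watching the cholesterol groups. Should ecdysone or npc1a rescue fail, I must sort that out first.

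Next I will compare third-instar fractions against the scatter between plates, trying (precursor − vehicle)/(ecdysone − vehicle). Near one means ecdysone-like rescue, though no threshold is validated.

A sudden improvement between compounds would point to a step between them, and a gradual one to general weakness. Those patterns hold for mld and for vvl and kni, respectively, with phm-Gal4, so another gene needs checking. My doses are unequal, and uptake or stability could matter too. Before claiming pathway-wide loss, I will repeat at matched doses and measure enzyme transcripts in 10–15 third-instar ring glands per sample, using temperature-sensitive Gal80 to postpone RNAi until the second instar.

I will propose a shortage of raw material if cholesterol restores normal development, and log additional small second instars as partial compensation that leaves the defect unlocated.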